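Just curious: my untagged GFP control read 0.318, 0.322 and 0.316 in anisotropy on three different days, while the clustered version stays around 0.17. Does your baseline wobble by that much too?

I don't have a baseline of my own to compare, but that much wobble is entirely normal, and agreement within 0.006 across three days is good. Your readings average 0.319 with a standard deviation of about 0.003, or roughly 1%, and sit where I'd expect for monomeric GFP. Small changes in the G factor, background or temperature can easily account for the spread.

The drop to 0.17 is about 25 times your whole baseline range, and it is in the direction expected from homo-FRET between closely packed GFPs. Nothing here needs fixing, so I'd carry on measuring the control in each session and report the clustered value alongside it, with each day as a replicate.

If you later want to resolve differences of around 0.01, such as between similar mutants, a few habits will help:

- Measure the G factor each session, since an error of 1% shifts your baseline by about 0.003.
- Subtract background separately in the two polarization channels, because unequal offsets bias dim samples most.
- Keep the temperature and optics the same, including the objective if you are imaging, as a high numerical aperture lowers the apparent anisotropy.

For the comparison you're making now, you have precision to spare.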